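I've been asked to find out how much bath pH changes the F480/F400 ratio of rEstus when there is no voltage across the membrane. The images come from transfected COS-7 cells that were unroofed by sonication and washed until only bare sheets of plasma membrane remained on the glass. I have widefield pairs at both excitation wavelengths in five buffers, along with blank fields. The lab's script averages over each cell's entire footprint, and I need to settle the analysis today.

Is the full footprint safe to average? With intact cells I would keep only the rim located at 480 nm, because sensor in internal compartments can shine at 400 nm and lower the ratio by a different amount in every cell. But unroofing and washing have removed those compartments. The middle of each footprint is plasma membrane too, so tracing its edge would only waste signal. I'll run the script as written, subtract each channel's background, divide mean F480 by mean F400 over matching pixels, and plot that against pH.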